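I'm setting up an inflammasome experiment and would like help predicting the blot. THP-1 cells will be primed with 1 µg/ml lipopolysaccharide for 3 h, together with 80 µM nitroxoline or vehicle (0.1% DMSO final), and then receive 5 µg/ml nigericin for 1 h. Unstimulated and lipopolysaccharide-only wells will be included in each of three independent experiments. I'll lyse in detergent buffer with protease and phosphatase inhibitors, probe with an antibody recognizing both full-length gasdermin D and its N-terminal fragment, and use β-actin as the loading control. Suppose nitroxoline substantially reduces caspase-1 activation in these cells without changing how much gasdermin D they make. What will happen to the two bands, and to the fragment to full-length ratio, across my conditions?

If I imagine this blot misleading me despite good controls, I first suspect the harvest. Nigericin causes pyroptosis, and ruptured or detached cells can be discarded with the medium. Actin would still look even after equal protein loading, while the vehicle sample would have lost some of its most heavily cleaved material. To erase the difference, though, that loss would have to remove most of the fragment. The fragment inserts into membranes and is normally readily detected in detergent lysates at one hour, so I'd expect at most a compressed difference. I'd spin down floating cells and lyse them with the rest of the well.

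Could DMSO be doing the inhibiting? It can suppress NLRP3 activation, but generally at concentrations around a percent or higher. Here it is 0.1% and matched between drug and vehicle, so even a small effect would be shared and couldn't be credited to nitroxoline. It would have to nearly abolish cleavage to spoil the comparison, which is unlikely and would be obvious in the vehicle lane.

So I expect unstimulated and lipopolysaccharide-only cells to show a strong full-length band at about 53 kDa, little or no fragment at about 31 kDa, and a ratio near zero. Lipopolysaccharide plus nigericin with vehicle should give a clear fragment, some loss of full-length protein and the highest ratio. With nitroxoline, the fragment should be markedly weaker, the full-length band better preserved, and the ratio lower, though probably still above baseline if inhibition is partial. The full-length change may be hard to see if only a small share of the pool is cleaved, so the fragment and the ratio will be the more sensitive readouts. Actin should be similar across lanes.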